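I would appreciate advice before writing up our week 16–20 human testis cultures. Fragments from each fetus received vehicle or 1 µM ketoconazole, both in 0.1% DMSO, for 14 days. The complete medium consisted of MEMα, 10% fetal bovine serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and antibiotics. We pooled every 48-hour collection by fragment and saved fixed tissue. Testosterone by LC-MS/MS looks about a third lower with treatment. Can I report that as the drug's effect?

Fetal testis explants secrete testosterone without added gonadotropin, even in the second trimester, and that basal output is enough to reveal inhibition. Trouble can arise when hCG is supplied to all groups, because stimulation may offset ketoconazole's partial block. Your medium contains neither hCG nor LH, so that explanation does not apply. Analyse the experiment in the ordinary way.

1. Average the vehicle fragments for each fetus. Express each treated fragment as percentage suppression, using 100 × (1 − treated/vehicle average), then average within the fetus.
2. Run a paired test on the fetus-level vehicle and treated values. Report the effect with its confidence interval, counting fetuses as the replicates.
3. Repeat the calculation for androstenedione if your panel includes it.
4. Examine cord structure and cleaved PARP in the fixed tissue, along with BrdU if you labelled the cultures. Cords normally tolerate 1 µM, but this helps exclude tissue loss as the cause.
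5. Describe the result as reduced cumulative basal secretion over 14 days. Pooled samples cannot show when the fall occurred or whether it fluctuated.

A reduction of about a third is reasonable at these ages, where suppression tends to be milder than in early tissue. You have no reason to repeat the cultures or adjust the estimate upwards. Results do differ among laboratories, so check that the direction is consistent across your own donors and let your interval determine the strength of the claim.

If you go on to measure INSL3, AMH or inhibin B, be careful with negative findings. A moderate testosterone reduction that leaves them unchanged does not establish that older tissue is insensitive to androgen. For your present question, provided the paired analysis and histology support it, report the decrease as ketoconazole's effect.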